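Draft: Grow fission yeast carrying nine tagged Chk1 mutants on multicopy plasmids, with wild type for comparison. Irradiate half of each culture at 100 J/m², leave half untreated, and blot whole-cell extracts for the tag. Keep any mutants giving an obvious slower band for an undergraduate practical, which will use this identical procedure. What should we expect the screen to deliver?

Comments: Bands unrelated to damage won't mislead you, because each culture has an untreated half. More interesting is the single detection threshold, which makes modest responders resemble nonresponders. A bacterial memory switch can likewise seem unable to record short pulses when tried at just one inducer dose. Here, some phosphorylated mutants may show no shift, and declaring them negative would require immunoprecipitation and phospho-S345 blotting.

But you are choosing bands that students can see by this very method. A mutant with hidden phosphorylation is as unsuitable as one with none. Expect a valid shortlist, though possibly a short one, and proceed as drafted.

1. Run treated and untreated extracts side by side.
2. Keep mutants with a clear induced shift.
3. Record the rest as unsuitable for the practical.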